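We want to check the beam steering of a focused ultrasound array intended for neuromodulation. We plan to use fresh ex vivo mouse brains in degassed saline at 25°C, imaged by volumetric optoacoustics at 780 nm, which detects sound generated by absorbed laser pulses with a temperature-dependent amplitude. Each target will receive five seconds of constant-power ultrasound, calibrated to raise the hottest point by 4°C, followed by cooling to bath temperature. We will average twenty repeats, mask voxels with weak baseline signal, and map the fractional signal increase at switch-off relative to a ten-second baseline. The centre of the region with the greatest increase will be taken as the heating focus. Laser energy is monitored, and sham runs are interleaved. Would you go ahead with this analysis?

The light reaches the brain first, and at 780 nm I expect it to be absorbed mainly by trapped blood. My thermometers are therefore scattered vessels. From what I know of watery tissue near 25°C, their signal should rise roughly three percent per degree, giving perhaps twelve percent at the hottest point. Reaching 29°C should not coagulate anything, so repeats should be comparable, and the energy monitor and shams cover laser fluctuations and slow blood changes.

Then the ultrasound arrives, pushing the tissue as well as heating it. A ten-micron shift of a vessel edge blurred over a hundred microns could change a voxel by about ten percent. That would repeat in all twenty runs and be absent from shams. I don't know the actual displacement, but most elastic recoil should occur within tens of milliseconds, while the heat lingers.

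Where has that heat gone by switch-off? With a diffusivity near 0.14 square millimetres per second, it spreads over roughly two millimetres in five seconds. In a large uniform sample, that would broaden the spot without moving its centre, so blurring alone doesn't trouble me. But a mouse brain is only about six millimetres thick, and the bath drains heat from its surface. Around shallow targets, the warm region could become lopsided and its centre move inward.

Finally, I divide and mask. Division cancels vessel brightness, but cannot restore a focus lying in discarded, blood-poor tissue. Would such gaps matter at this scale? Small vessels run throughout the brain at spacings far below the millimetre width of the warm spot, so many voxels should sample it. I am taking the centre of that region, which tolerates some missing voxels. The same choice limits the effect of motion, since a shifted vessel brightens on one side and dims on the other, while warming raises both. The bath may trim the outer flank of a shallow spot, but the beam is still depositing heat at the focus until switch-off, which should keep the maximum close to it.

What I chiefly need, then, is for warmer tissue to keep giving a larger fractional signal. Thermal damage could break that relation by changing how light reaches the core. Evidence is mixed on whether the signal then falls or rises, so anyone moving to ablation should check it in their own preparation. These exposures are calibrated to add only 4°C to a 25°C sample, with full cooling each time, leaving the tissue more than twenty degrees short of rapid coagulation.

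I would go ahead with the analysis as written. The centre of the greatest fractional increase at switch-off should mark the heating focus well enough to check the steering.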